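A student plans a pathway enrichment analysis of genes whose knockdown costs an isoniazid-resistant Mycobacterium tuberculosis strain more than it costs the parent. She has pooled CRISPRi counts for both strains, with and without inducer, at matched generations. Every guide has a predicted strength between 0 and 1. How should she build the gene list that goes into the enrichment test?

**How do these counts become curves?**
Harmful guides dwindle after induction. Fitting their log2 fold changes against strength gives each gene one curve per strain.

**What can the area between curves miss?**
It can miss genes that are already very sensitive in the parent, become more so in the mutant, and show no dose response.

**Which genes should she submit?**
She should also compute mutant minus parent fitted fitness at zero predicted strength, leaving both intercepts free. Her candidates are all genes whose 95% posterior interval for either score lies wholly on the side of greater mutant cost.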